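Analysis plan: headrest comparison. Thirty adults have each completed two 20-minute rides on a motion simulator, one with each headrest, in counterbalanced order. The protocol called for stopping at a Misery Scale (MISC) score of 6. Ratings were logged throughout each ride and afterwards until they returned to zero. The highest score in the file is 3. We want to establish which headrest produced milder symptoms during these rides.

A stopping score of 6 needs special handling when sustained motion carries people into nausea. Retching or vomiting can then follow within seconds, and records that end at the threshold conceal it. Here nobody exceeded 3, including during recovery. The rule was never triggered, no ride was shortened, and there are no hidden events to allow for. We will use an ordinary paired comparison.

The primary outcome will be each participant's peak score with each headrest. Because the scale is ordinal, we will count how many people scored lower with the first, lower with the second, or the same with both. We will apply an exact two-sided sign test to the untied pairs at the 5% level, and report the proportion favouring each headrest with its confidence interval.

We will also plot median scores over time and tabulate the results by ride order. All completed rides will be included, and adverse events will be reported as observed. Conclusions will apply to this motion profile and duration.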